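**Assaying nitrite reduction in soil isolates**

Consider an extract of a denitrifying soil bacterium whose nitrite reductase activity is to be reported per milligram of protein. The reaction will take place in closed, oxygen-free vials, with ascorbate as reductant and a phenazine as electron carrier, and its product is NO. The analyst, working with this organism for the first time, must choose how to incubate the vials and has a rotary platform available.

A gaseous product does not automatically call for agitation. Preparations of the anammox bacterium Kuenenia lose activity when shaken, although they gain it from added headspace, plausibly through removal of inhibitory NO. A denitrifier need not follow either pattern.

Begin with 0.3 mL in 20 mL vials. From one extract, incubate three still and three shaken, alike in temperature, headspace and oxygen exclusion, each set with enzyme-free blanks. Determine blank-corrected nitrite consumption after two and four hours. Assay the isolate at rest unless agitation wins by distinctly more than the spread among replicates.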